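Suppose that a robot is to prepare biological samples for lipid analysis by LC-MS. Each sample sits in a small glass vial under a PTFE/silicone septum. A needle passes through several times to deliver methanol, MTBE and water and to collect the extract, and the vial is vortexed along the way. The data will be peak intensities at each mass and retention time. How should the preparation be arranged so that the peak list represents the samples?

An extract contains whatever comes from the sample, the reagents and the apparatus. In this process the septum contributes intense polysiloxane peaks, 74.019 Da apart, despite its inert facing. Keeping solvents away from plastics leaves that contribution intact.

For those peaks, write the blank signal approximately as B = C + R, where C comes from the closure and R from everything else. C only appears in full if the blank undergoes every puncture and vortex step. A plain PTFE disc has no silicone, so an otherwise identical blank under a disc estimates R. The difference estimates C, whatever route the siloxanes take. Expect discs to lower the peaks more than 100-fold, a result established on one robot.

Changing the closure has two consequences. Blunt needles occasionally core discs, so use a conical side-port needle. Discs also stay open, and evaporation concentrates lipid and internal standard together, so check losses by weighing a pierced solvent vial over the longest wait.

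Two low blanks therefore justify keeping the septum. Two high blanks direct you to solvents, other vials and the LC. A sharp drop means you should adopt the discs.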